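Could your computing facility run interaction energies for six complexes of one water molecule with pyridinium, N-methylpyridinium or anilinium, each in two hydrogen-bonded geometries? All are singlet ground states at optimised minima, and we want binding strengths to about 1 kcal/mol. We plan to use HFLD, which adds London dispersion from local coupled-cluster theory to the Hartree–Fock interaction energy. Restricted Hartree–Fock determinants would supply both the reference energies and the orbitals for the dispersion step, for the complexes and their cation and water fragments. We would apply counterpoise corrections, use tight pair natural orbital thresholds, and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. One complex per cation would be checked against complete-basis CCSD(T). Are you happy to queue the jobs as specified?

Before queuing them, I considered whether the restricted determinant describes every species you need, since it supplies both the main interaction energy and the orbitals for dispersion. It would be troublesome if separating a complex produced radicals or stretched a covalent bond. Here each complex separates into a closed-shell cation and closed-shell water, all ordinary singlet ground states, so the same description is appropriate on both sides of the subtraction.

A shared proton could also undermine the calculation by making the fragments ambiguous. From general chemical knowledge, pyridine and aniline have much higher gas-phase proton affinities than a single water molecule, so the proton should stay on nitrogen. N-methylpyridinium has no acidic N–H proton to share. The fragments should therefore be well defined at your minima.

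The diffuse basis functions do let each fragment borrow from its partner, and they can make orbital localisation less tidy. Counterpoise correction addresses the borrowing, while tight thresholds and extrapolation from triple and quadruple zeta should keep the remaining numerical errors comfortably below your target for systems this small.

The concern with most substance is that HFLD leaves electrostatics, induction and exchange essentially at the Hartree–Fock level. Hartree–Fock somewhat overestimates the dipole of water and underestimates its polarisability, and both matter beside a charge. Those errors act in opposite directions, although they need not cancel, so the strongest N–H contacts could come close to your 1 kcal/mol allowance. That is a risk, but your complete-basis CCSD(T) comparisons measure exactly this omitted correlation, once for each cation. The second geometries involve the same fragments and similar forces, so I see no good reason to demand a separate benchmark for each.

I am confident the setup is sound and reasonably confident it will reach the accuracy you want, with the planned checks able to reveal a shortfall. I am happy to queue the jobs as specified.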